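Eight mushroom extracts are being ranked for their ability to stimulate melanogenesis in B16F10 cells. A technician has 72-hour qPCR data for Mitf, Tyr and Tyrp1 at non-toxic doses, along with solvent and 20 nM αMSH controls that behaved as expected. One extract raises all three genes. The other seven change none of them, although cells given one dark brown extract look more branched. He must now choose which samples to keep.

**1. Pigment cells cultured alone are cut off from the αMSH and other signals that keratinocytes provide. What does that mean for the seven negatives?**

They could be inactive, or they could amplify a message that never arrived. Direct inducers and the αMSH control work without that input, so their success cannot separate these explanations. All seven need retesting, and increased branching is an extra reason to revisit the brown one.

**2. How can he restore the missing input?**

The essential move is priming with an otherwise ineffective amount of αMSH.

- He first tests a series spanning 0.02 to 20 nM and selects the largest dose with baseline transcripts, tyrosinase activity and melanin. About 0.2 nM is plausible, whereas a saturating dose leaves little room for enhancement.
- His plates carry solvent, priming alone, the 20 nM control, and every extract dose both primed and unprimed, all with equal solvent. If space is short, primed wells come first.
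- Extract and hormone go in simultaneously, in medium without phenol red, and RNA is harvested 72 hours later.
- He checks that the positive control raises Mitf and Tyr, and lowers the priming dose if it acts alone.

For a second, possibly less sensitive model, he can seed HaCaT keratinocytes, add one-fifth as many B16F10 cells the next day, and treat after 12 hours. Target and reference primers must be verified as mouse-specific.

**3. What would justify keeping a previously negative sample?**

He looks for a dose-dependent increase in 2^(−ΔΔCt), calibrating primed wells to priming alone and unprimed wells to solvent. An extract-by-αMSH interaction in a two-way ANOVA on ΔCt supports potentiation. Using primed cultures, he then measures L-DOPA oxidation at 475 nm and melanin in cells and medium at 405 nm, subtracting extract blanks and dividing by protein. The approach rests on little evidence, so none may be rescued, and efficacy in people is a separate question.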